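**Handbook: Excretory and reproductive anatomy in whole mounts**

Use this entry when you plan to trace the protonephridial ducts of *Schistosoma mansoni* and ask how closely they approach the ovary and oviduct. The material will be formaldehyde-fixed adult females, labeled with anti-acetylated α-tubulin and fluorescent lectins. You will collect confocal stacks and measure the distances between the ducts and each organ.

Proteinase K treatment causes trouble when the targets are cercarial nerves, where it weakens synapsin staining and often eliminates tubulin labeling. This job concerns the protonephridia and reproductive organs of adults, which label clearly after digestion, so the usual preparation applies.

1. Confirm that the panel contains only the tubulin antibody and lectins. Adults intended for phalloidin belong in a separate tube, since that stain calls for undigested worms.
2. Treat the fixed females with 2 µg/mL Proteinase K for 10 minutes. This helps the reagents reach internal organs and is an exposure that works for these targets.
3. Rinse promptly and finish the routine adult preparation. Consistent timing keeps the extent of digestion similar between tubes.
4. Block, then stain with anti-acetylated α-tubulin and the lectins, so that both organ systems appear in each worm. If you use sWGA, expect to see the neuropil too, as this lectin still labels it after treatment.
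5. Image through the full depth of the reproductive organs to avoid missing nearby ducts.

Keep the 10-minute digestion for this work.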